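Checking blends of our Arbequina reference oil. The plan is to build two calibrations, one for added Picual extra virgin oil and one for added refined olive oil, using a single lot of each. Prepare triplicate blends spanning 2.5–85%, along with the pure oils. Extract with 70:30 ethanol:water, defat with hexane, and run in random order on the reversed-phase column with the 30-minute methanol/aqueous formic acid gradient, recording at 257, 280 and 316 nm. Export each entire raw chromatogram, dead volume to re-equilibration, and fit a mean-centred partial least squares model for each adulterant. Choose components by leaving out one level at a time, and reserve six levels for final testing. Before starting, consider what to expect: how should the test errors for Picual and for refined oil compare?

Expect both test errors to be low and of similar size, roughly a few percentage points of added oil, with no dependable winner in advance.

With one lot of each oil, each series is close to a linear mixture of two fixed fingerprints, which should need only a few components. Refined oil contributes few phenolics, so it mainly dilutes the Arbequina peaks. Picual shares many of those peaks but usually differs substantially in their amounts and proportions. Both provide a strong signal, leaving extraction and injection repeatability to set most of the error.

Could the dead volume and column wash spoil either fit? They would need to vary between runs on a scale rivalling the phenolic changes. Mean-centring removes their constant part, there is no autoscaling to inflate quiet stretches, and partial least squares gives little weight to variation unrelated to blend level. Random order also keeps drift from tracking composition. Keep the whole chromatograms and proceed as planned, reporting the errors as applying to these lots.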